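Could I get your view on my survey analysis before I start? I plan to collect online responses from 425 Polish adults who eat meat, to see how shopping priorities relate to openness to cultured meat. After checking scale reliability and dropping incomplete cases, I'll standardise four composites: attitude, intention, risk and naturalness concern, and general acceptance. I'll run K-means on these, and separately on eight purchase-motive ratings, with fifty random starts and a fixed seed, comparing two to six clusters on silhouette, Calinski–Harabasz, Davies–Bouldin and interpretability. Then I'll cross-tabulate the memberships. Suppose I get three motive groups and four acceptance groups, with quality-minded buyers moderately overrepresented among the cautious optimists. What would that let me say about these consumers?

Let's start with what each step does besides its job. Dropping incomplete cases selects for diligent respondents, which matters little unless we lose many. Standardising weights the composites equally, but attitude, intention and acceptance probably correlate, so our groups may be bands along a gradient. That still allows a useful description.

K-means also returns clusters whatever we feed it, and our fifty starts and fixed seed don't show that another subset would give the same ones. Could that erase the association? With 425 people, groups average roughly 105 to 140 members in only four or eight dimensions. Resampling should mostly move borderline people, whereas we'd need the broad profiles to reorganise to lose the interpretation. That seems unlikely unless a group is tiny. Since we cluster separate variables, the algorithm doesn't build in a link between memberships either.

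So we could say that, among these Polish meat eaters, shopping priorities are moderately associated with openness to cultured meat, with quality-minded buyers more often cautiously optimistic. We'd report the percentages, adjusted residuals and Cramér's V, and present the segments as descriptive profiles. They wouldn't establish natural consumer types, national proportions, causation or actual purchasing.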